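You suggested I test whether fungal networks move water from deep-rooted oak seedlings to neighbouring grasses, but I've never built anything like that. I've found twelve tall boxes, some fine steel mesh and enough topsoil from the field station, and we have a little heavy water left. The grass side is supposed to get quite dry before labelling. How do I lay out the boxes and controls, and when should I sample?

Give each box an oak compartment with a separately watered bottom layer, beneath a gravel capillary break, and a shallow grass compartment with a sealed floor. Separate them with two mesh sheets (25 to 40 µm) around a 3 mm air gap.

- Use four boxes each with intact hyphae, hyphae cut just before labelling, and oak roots to the bottom layer severed.
- Oaks are mainly ectomycorrhizal and grasses arbuscular, so confirm hyphae cross after three months or so. Crossing alone doesn't prove a shared network.
- Dry the grass until it begins wilting, take baselines, then tube diluted label to the bottom at dusk.
- Collect grass crowns and soil into airtight vials before dawn on days 1, 2, 3 and 5.

Vapour also carries deuterium, so only enrichment above the cut controls counts.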